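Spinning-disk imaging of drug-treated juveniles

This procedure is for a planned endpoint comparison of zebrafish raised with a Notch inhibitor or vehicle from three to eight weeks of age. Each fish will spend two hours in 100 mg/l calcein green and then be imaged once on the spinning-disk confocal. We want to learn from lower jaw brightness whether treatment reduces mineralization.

1. Stain a few eight-week fish from both groups, and image from below and sideways at the bone settings. Calcein also labels the keratinized caps of breeding tubercles in the jaw skin. Notch inhibition during juvenile development reduces or abolishes stained tubercles in some fish, so a whole-jaw projection could mimic poorer mineralization.
2. If superficial discs or rows glow, measure with and without them, since the size of their contribution is not established. If none glow, restain two weeks later, and skip masking if that is also negative.
3. If the difference matters, or you cannot check, try exclusion by depth first. Collect stacks from the skin surface into the bone at fixed settings, so that both layers are recorded comparably.
4. Set the boundary between caps and bone in orthogonal views of each stack. Mask the epidermis before projecting, because projection merges the layers.
5. Define the bone region by anatomical landmarks, so that it matches across fish. Subtract background from its mean intensity, and compare the groups on that value.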